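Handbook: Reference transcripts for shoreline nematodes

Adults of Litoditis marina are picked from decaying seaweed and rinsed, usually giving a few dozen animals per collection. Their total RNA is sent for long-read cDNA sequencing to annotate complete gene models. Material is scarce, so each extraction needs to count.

The tough cuticle is what matters here, because digesting it with warm detergent and proteinase K can degrade RNA while leaving yield unchanged.

1. Put undigested animals into RLT with 1% beta-mercaptoethanol, which inactivates escaping nucleases.
2. Bead-mill at once, initially twice for 2 minutes at 20–30 Hz, then column-purify. Omit any softening incubation, since neither step reverses its damage.
3. Check spare pools by capillary electrophoresis first, seeking an RNA Quality Number of 8 or more. The approach comes from C. elegans and needs confirming in this species.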